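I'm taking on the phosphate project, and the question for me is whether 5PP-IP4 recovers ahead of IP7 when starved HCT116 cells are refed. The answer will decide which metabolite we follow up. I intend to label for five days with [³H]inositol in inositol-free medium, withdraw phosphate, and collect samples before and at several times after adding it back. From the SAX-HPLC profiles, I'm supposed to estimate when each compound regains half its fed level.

Half of the fed level means little until I know where zero is. For the peak matching 5PP-IP4, I can't assume it is the chromatogram's baseline. Removing IP6K1 and IP6K2 from HCT116 cuts that peak substantially, yet something stays after IP7 and IP8 have dropped below detection. It is likely to be a different IP5 isomer, though that is only an inference. Such a contribution could put the peak nearer the halfway mark from the outset and give 5PP-IP4 a false head start.

I therefore need stable double-knockout cells in the same labeling, since losing either kinase alone leaves IP7. Under fed conditions, I'll verify that they show no IP7 or IP8 and have normal IP6 and major IP5.

Before the time course, I'll run both genotypes with radiolabeled 5PP-IP4 and I(2,3,4,5,6)P5 standards on our gradient. I want two resolved standards, each sitting on its own minor peak. Those peaks get separate integrals, because the minor IP5 goes up with IP6K loss while the other goes down.

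I'll normalize to lipid counts and then to fed wild type. If the knockout leaves nothing above baseline, I can use the entire peak. Otherwise, its ratio to wild type, R, gives me a net IP6K-dependent share of 1 − R.

I don't know what phosphate withdrawal does to the remnant, so I'll harvest knockout cells at every time point too. At each one, I'll subtract the normalized knockout value from wild type, then find when that difference regains half its fed value. Even matched sampling can't show that the two genotypes carry equal remnants, and the rising neighbor makes me wary of calling the difference pure 5PP-IP4.

I'll base the follow-up on how the IP6K-dependent difference recovers relative to IP7, and plot the remnant separately as unidentified signal.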